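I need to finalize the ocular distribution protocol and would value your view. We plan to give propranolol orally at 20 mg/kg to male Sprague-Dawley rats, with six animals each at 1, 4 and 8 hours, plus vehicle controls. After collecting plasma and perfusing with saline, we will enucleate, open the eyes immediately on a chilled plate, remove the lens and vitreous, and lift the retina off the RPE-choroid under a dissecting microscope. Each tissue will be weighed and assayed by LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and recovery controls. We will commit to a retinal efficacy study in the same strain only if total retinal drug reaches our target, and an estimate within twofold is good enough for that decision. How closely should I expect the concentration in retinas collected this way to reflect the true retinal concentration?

The assay will count any propranolol in the tube as retinal, so the main question is whether something much richer in drug comes away with the retina. Some RPE usually does, and propranolol is a lipophilic base that binds melanin strongly. In a pigmented eye, a little adhering tissue could therefore inflate the result badly. Your Sprague-Dawley rats are albino, however, so that reservoir is absent. Even if RPE-choroid made up 5% of the sample weight, it would need about twenty times the retinal concentration to double your estimate, which is implausible without pigment. Since the efficacy study uses the same strain, the exposure should also carry over.

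Residual blood is unlikely to matter, because you perfuse and propranolol generally partitions into tissue at concentrations above those in plasma. The perfusion could draw a little drug out, but that same partitioning should limit the loss during an ordinary brief flush. Opening the eyes immediately on a chilled plate likewise leaves little time for redistribution between layers. Adhering vitreous would add weight with relatively little drug and bias the result downward, but it would have to make up half the sample to cause a twofold error.

On the analytical side, the hydroxylated and glucuronidated metabolites differ in mass from the parent and should separate from it chromatographically. Your deuterated standard, matrix-matched calibrators and recovery controls cover ion suppression and extraction losses. The measurement combines bound and free drug, which is appropriate because your target is defined as total retinal drug.

I would expect the measured concentration to be within a few tens of percent of the true value at each sampling time, with differences between orally dosed animals probably larger than the collection bias. That figure is a judgement, but I am confident that the method is adequate for a twofold decision. Go ahead with the protocol as written.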